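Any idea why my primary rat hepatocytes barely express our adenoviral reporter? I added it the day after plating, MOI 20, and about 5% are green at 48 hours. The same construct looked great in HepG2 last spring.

My best bet is that you added much less infectious virus than you think, since rat hepatocytes normally transduce very well at MOI 20. The stock may have lost titre since spring through repeated thawing or storage at −20°C. Check the units too, because 20 particles per cell is often less than one infectious unit.

Next is the health of the cells. Poorly attached or dying hepatocytes express badly, so aim for at least 85% viability, plate on collagen I, and clean up a poor prep with Percoll. Finally, check the promoter. CMV should work, but a human or pathway-responsive promoter could be active in HepG2 and quiet in primary rat cells.

To tell these apart, infect HepG2 and hepatocytes side by side at MOIs of 5, 20 and 100, ideally alongside a recently titred CMV-GFP adenovirus. If yours is now weak in HepG2 too, retitre it on HEK293 cells and amplify or replace it. If both viruses fail only in hepatocytes, suspect the prep. If only yours fails there, suspect the promoter.

Next time, infect once the cells have attached, about four hours after plating, in a small volume of serum-free medium for two hours. Keep single-use aliquots at −80°C, and include an uninfected well, because hepatocyte autofluorescence can hide dim GFP.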